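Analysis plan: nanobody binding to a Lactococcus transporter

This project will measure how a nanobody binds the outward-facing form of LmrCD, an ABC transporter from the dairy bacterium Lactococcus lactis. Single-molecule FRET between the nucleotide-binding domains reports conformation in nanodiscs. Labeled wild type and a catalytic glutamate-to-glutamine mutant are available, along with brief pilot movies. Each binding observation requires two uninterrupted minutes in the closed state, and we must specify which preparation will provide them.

**Candidates.** We will evaluate both the mutant and wild type with 1 mM orthovanadate, using untrapped wild type as the baseline. Neither is presumed stable. A hydrolysis-deficient protein can reopen by reversing closure, sometimes as quickly as cycling enzyme, and vanadate leaves certain transporters predominantly open. Evidence on which lasts longer is thin.

**Acquisition.** All samples will contain 5 mM Mg-ATP and saturating substrate throughout. Recording will begin once the high-FRET fraction plateaus, with exposure low enough for traces to outlast both two minutes and the baseline dwell.

**Outcomes.** Closed dwell time is the primary outcome, with closed occupancy reported alongside it. Molecules that never close will be counted and excluded from kinetics. We will estimate k_bleach from irreversible signal loss, score reversible drops as openings, and calculate 1/τ_closed = 1/τ_observed − k_bleach.

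**Decision.** A candidate must supply enough closed molecules, clearly outlast the baseline, and exceed τ_closed = 120/ln 2, about 175 seconds, so that half its closures span an observation. If both fail, we will analyze binding within closed segments only, censoring at opening.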